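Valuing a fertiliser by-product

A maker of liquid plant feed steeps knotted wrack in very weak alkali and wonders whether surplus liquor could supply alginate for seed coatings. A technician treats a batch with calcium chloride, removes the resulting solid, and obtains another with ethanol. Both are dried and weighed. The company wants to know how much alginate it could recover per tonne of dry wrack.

Most people would begin by scaling the calcium solid's weight up to a tonne. That could promise several times more alginate than exists in the product, possibly ten times or more. Weak alkali frees fucoidan while leaving much of the alginate in the tissue, and calcium produces a precipitate regardless. It may contain more fucose, the marker of fucoidan, than mannuronic acid.

Base the valuation on composition. Wash, dry and weigh both precipitates, because some alginate may remain dissolved until ethanol is added. Hydrolyse portions in 72% sulfuric acid for one hour at 30 °C, then in 4% acid for one hour at 121 °C. Include a known alginate to measure recovery. Quantify mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, then calculate for each solid:

Alginate mass = solid mass × summed, recovery-corrected uronic acid mass fractions × 0.907.

Divide by the dry wrack mass before scaling up. Evidence for the size of the error is sparse and may not transfer between species, so each process needs its own analysis.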